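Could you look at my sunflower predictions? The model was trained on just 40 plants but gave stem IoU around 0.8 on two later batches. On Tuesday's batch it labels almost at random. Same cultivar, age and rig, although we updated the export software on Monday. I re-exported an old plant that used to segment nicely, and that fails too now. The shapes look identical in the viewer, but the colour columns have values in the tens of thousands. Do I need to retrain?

No, you shouldn't need to retrain. The update has almost certainly switched your colours from 8-bit values (0 to 255) to 16-bit values (0 to 65,535), so the network is receiving colour inputs about 256 times larger than it learned on. The old plant failing after re-export points firmly at the exporter, and viewers often rescale colour automatically, which hides the change.

Set the exporter back to 8-bit colour if it allows that, or convert on loading. If your loader normally divides by 255, divide the new files by 65,535 instead. If it expects raw 8-bit values, divide by 257 and round. Some exporters multiply by 256, giving a maximum of 65,280, but that difference is negligible here. Don't simply cast to an 8-bit integer, which wraps the values, and check that the loader isn't already doing so. Choose the conversion from the file format or export version so that older files aren't scaled twice.

Test it on the plant you have in both versions. After conversion, the minimum, maximum and mean of each colour channel should agree closely just before entering the network, and the good segmentation should return. Then rerun Tuesday's batch, clearing any cached preprocessed files first, and inspect a few results.

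If that plant still fails, the update changed something else as well. Compare the two file headers for reordered columns or an added alpha channel, then check coordinate units, the up axis, point count and normals if you use them. A switch from metres to millimetres would also look identical in a viewer. Exporting with the previous software version will keep you working while you track it down.

Keep that plant as a reference to run after every update, and have the loader stop with an error whenever colours or plant dimensions fall outside the expected range.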